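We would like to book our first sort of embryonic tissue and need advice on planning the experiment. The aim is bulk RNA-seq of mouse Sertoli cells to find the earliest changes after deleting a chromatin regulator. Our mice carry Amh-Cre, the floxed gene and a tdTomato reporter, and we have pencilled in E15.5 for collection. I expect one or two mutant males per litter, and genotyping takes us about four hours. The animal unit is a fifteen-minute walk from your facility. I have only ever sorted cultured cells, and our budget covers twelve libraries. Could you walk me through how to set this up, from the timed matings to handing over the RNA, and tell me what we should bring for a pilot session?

E15.5 may miss the earliest changes. Though often quoted as starting around E14.5, Amh-Cre can act by E12.5, with protein loss about a day later. Timing varies between labs and proteins, so first stain for tdTomato and your protein at E12.5, E13.5 and E14.5, going earlier if it's already gone. Collect when protein first disappears.

Sort each male separately and genotype afterwards, so cells never wait four hours. Use Cre-positive heterozygous littermates as controls, aiming for six per genotype across several litters.

Count plug morning as E0.5. Bring testes in cold PBS, saving tails. Digest here in collagenase, trypsin and DNase for about 15 minutes at 37°C, quench, filter and add DAPI. We'd sort live tdTomato-positive singlets through a 100 µm nozzle into lysis buffer. Freeze at minus 80°C, extract together, and submit RNA with RIN above 8 for low-input libraries.

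For the pilot, bring reporter-positive and negative testes at your chosen stage, digestion reagents, collection tubes and dry ice. We'll check yield and purity.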